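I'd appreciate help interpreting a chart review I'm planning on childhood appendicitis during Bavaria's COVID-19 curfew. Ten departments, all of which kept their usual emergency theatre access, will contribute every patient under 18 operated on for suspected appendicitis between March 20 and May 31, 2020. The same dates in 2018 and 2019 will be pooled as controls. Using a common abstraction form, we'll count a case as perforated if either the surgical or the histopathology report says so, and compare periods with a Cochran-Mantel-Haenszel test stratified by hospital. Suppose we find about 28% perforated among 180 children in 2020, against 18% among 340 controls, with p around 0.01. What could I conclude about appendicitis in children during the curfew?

The first thing I would check is the denominator. If children with mild appendicitis stayed home and recovered, or were given antibiotics instead of surgery, the perforated percentage would rise without a single extra perforation. Your counts let us test this. The controls average 170 operations per season, roughly 31 perforated and 139 not, whereas 2020 has 180, roughly 50 perforated and 130 not. For 31 perforations to make up 28%, operations would have had to fall to about 110. Instead, volume held steady and there were about 19 extra perforations, so missing mild cases cannot be the main explanation.

A second possibility is that your departments received sicker children from neighbours that had cut back on surgery, which stratifying by hospital would not remove. It would take about two extra perforated cases per department, a small enough number to justify recording postcodes and transfers. However, a general diversion of patients at the usual 18% rate would need roughly 100 additional children to supply those perforations. The influx would therefore have to be highly selective, or offset by a large loss of mild local cases, and nothing you describe points to that.

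You could reasonably conclude that perforation was more common among children operated on at these hospitals during the curfew period, in both number and proportion. The increase is about 10 percentage points, with a rough 95% interval of 2 to 18, or a relative risk near 1.55. Report the counts for each year alongside the percentages, since the stable volume strengthens your case. With theatre access preserved, later presentation is the likeliest explanation, although this comparison cannot establish delay or separate the curfew from fear of infection. Adding symptom duration and time from admission to surgery to your form would help show where any time was lost.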